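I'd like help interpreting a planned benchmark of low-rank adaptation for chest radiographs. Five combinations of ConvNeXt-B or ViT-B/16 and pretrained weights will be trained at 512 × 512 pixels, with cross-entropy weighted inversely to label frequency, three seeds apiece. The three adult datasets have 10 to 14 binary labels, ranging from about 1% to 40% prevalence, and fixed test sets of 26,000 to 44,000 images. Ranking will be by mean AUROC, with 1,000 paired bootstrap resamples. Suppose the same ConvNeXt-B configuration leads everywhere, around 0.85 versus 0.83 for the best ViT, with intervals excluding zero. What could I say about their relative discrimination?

The first quantity to check is the supply of positives. At 1% prevalence, a test set of 26,000 to 44,000 images contains 260 to 440 positive cases, giving a rough AUROC standard error of 0.01 to 0.015 for that label. At 40%, there are over 10,000 positives and the error is nearer 0.002. Averaging over 10 to 14 labels brings the uncertainty to roughly 0.002 to 0.004, and pairing usually tightens the comparison further. A gap of 0.02 is several times that size, and neither score is near the ceiling.

Rarity also raises the possibility that AUROC conceals poor precision. At 1% prevalence, with 80% sensitivity and 75% specificity, 10,000 images yield 80 true positives and about 2,475 false positives, a precision near 3%. That matters for clinical use, but both models face the same prevalence, and AUROC measures how well positives are ranked above negatives regardless of it. Precision could favour the ViT at a particular threshold if the ROC curves crossed, but nothing here suggests this, and it would not invalidate the difference in overall discrimination. For one rare label to supply the entire mean gap, it would need an advantage of 0.20 to 0.28, which is implausible across three datasets.

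Inverse-frequency weighting gives the rarest labels roughly forty times the weight of the commonest. This can distort predicted probabilities, but AUROC is unaffected by monotonic rescaling, and all configurations share the same loss.

The result would support saying that this ConvNeXt-B configuration discriminates better than the tested ViT-B/16 configurations, by about 0.02 mean AUROC, consistently across the three adult datasets under this low-rank adaptation protocol at 512 pixels. That corresponds to about two more correctly ordered positive and negative pairs per hundred, averaged over labels. Superiority on every label, calibration and clinically useful precision would be separate claims.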